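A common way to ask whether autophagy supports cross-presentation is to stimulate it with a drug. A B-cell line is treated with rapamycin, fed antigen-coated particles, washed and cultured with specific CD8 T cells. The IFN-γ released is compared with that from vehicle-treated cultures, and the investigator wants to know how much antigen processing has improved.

Plan for IFN-γ to fall, and pair every condition with minimal peptide titrated to a similar, subsaturating response. Although rapamycin induces autophagy, washed cells can elicit weaker responses even to peptide, which needs no processing. Viability, uptake and surface MHC-I may all look normal, so particles alone can mislead. For each antigen, calculate R = IFN-γ with drug / IFN-γ with vehicle. Across experiments, test D = ln(R for particles) − ln(R for peptide). Attribute to processing only a nonzero D that uptake cannot explain. Evidence for the decrease is limited, so pilot your own line.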